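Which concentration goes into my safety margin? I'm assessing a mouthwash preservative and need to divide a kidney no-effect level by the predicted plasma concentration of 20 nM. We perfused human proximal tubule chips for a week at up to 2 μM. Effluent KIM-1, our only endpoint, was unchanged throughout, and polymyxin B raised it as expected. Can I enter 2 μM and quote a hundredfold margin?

You don't have a numerator yet. Cells can die at a tenth of a concentration that still leaves KIM-1 unchanged, so your margin could be overstated tenfold or more. Release depends on expression and shedding, and polymyxin B triggering those says little about your preservative. The evidence is limited and nobody knows how common this is, so check directly.

Repeat the week with all doses and controls. Run calcein AM (2 μM), ethidium homodimer-1 (4 μM) and Hoechst 33342 (50 μM) through at 5 μL/min for 20 minutes, then hold at 37 °C for 10 minutes. From at least three random fields per tubule, get each chip's viability: 100 × (nuclei − dead cells) / nuclei. Use enough chips to detect a meaningful drop.

Your 2 μM is also only nominal. Assay inlet, effluent and lysates for parent and metabolites by LC–MS/MS, including a cell-free chip for plastic losses.

Base a provisional margin on the highest verified exposure below any direct sign of injury, preferably with sublethal endpoints and several donors.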